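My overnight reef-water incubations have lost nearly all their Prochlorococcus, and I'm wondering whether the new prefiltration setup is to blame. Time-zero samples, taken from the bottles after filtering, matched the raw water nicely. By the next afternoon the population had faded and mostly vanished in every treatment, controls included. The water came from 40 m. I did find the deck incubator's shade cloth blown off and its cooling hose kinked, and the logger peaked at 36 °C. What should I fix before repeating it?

Fix the incubator first. A peak of 36 °C can kill Prochlorococcus, and unshaded sun is severely damaging to cells from 40 m. Your matching time-zero counts show that the prefilter is letting them through.

- Secure the cooling hose, using a reinforced one if possible, and keep the bath within about 1 °C of the temperature at 40 m. Add a chiller if the surface supply is too warm.
- Tie down enough shading to match the light at that depth, often about 2 to 10% of surface light in clear water. Measure it inside the incubator, and add a blue filter if you have one.
- Collect before dawn and handle the bottles under dim light, since even brief sun exposure can do harm.
- Log temperature in a dummy bottle and check the flow around midday.

Before the full repeat, run triplicate filtered and unfiltered bottles for 24 hours, sampling at the start, dawn, noon and the end. Track fluorescence per cell too, because bleached cells can slip below the cytometer's threshold.

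If both sets hold up, go ahead. If only the filtered set declines, rinse the new setup thoroughly and filter by gravity. If both decline, suspect bottle contamination and use acid-washed polycarbonate. Should deck conditions remain hard to control, moor the bottles at 40 m.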